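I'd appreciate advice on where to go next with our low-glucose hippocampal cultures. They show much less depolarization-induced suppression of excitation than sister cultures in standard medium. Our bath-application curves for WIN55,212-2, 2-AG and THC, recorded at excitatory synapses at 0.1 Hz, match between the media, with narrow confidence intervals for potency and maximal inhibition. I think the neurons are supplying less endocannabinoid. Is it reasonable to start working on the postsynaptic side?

Yes, go ahead. That inference is risky when the only evidence for healthy CB1 is a high-efficacy drug such as WIN, whose curve can stay put despite impaired signaling, probably because receptors are in surplus. Your recordings already include the endogenous ligand and a partial agonist, at a suitably slow stimulation rate. Those would be expected to reveal a hidden deficit, and both are normal.

Begin by measuring the postsynaptic calcium rise during the same depolarizing step in each medium, because calcium triggers 2-AG production. Next, vary the duration of the step and plot suppression as 100 × (1 − amplitude after the step/baseline amplitude). A smaller calcium signal would direct you toward the trigger. A normal calcium signal with weak suppression would direct you toward diacylglycerol lipase, its substrate, or 2-AG release.

Describe the present result as pointing toward reduced supply at excitatory synapses. Agonist comparisons have given mixed results in different labs, so check that reading by measuring stimulated 2-AG levels as the work proceeds.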